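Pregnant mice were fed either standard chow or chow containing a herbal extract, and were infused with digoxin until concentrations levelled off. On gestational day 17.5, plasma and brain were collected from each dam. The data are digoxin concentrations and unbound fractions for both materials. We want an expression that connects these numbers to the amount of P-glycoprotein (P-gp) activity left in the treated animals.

Keep digoxin and compare unbound brain-to-plasma ratios as usual. Digoxin misleads at the mouse placenta, where gap junctions between two syncytial layers apparently carry it around P-gp. These samples are maternal brain, whose single endothelial layer offers no such detour.

At steady state, entry equals exit. With passive clearance D and pump clearance E, unbound concentrations satisfy D × plasma = (D + E) × brain. Their ratio is therefore K = D/(D + E), giving E/D = 1/K − 1. If D is unchanged and P-gp dominates efflux, the remaining activity is (1/K_treated − 1)/(1/K_control − 1).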